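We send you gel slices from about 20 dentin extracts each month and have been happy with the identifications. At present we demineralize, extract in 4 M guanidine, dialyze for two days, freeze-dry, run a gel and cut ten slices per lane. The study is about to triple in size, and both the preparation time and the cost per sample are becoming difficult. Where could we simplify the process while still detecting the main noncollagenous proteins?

The biggest saving would come from replacing the ten slices with one digest per sample. Sixty samples would then need 60 LC-MS runs, against your present 200, and the main noncollagenous proteins should remain detectable.

1. Keep demineralization and guanidine extraction unchanged. Include the demineralizing solution in the analysis, since it carries much of the phosphoprotein.

2. Replace dialysis and freeze-drying with 3 to 10 kDa centrifugal filters, which takes hours. Exchange the demineralizing solution and dilute extracts thoroughly. Concentrated guanidinium chloride extracts can go straight onto a Laemmli gel, since protein enters even though SDS precipitates. Dilute all to about 3 M, add a quarter volume of 5× sample buffer, boil and load promptly. Run at 80 V until precipitate forms in the wells and the dye enters the stack. Then switch off, flush the wells and replace the running buffer to clear precipitate and salt. Recovery from dentin extracts is uncertain, so include this route in the comparison below.

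3. Run 10 to 20 µg about 1 cm into the resolving gel and send that region as one piece, for a 90 to 120 minute gradient. Cut the whole region regardless of staining, because acidic dentin proteins take up Coomassie poorly.

For higher throughput, SP3 bead digestion eliminates the gel and suits 96-well plates, although phosphoprotein recovery needs checking. If collagen masks your targets, three slices per lane is a good compromise.

You would lose some minor proteins and the size information that distinguishes intact proteins from fragments, so keep full lanes for a subset if that matters. Before switching, split three or four extracts between the old and new methods and compare DSPP, DMP1, osteopontin, bone sialoprotein, decorin and biglycan. Judge DSPP by its sialoprotein peptides, as the phosphoprotein region digests poorly with trypsin.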